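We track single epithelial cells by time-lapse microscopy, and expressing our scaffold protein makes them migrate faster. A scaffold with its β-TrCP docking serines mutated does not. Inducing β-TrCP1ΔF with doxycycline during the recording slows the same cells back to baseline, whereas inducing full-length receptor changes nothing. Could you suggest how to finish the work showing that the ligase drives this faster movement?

Remove the endogenous receptor. Mutation and ΔF disable the same site, so even with your full-length control, the movies establish only motif dependence. Knock out both β-TrCP paralogs, then add receptor back. In parental, knockout and restored cells, divide speed with normal or mutant scaffold by speed without it. Ligase dependence means the normal scaffold's advantage vanishes after knockout and returns with add-back. Movement that survives siRNA would not prove independence, since some receptor remains. Precedents are few and conflict between labs, so test your own line.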